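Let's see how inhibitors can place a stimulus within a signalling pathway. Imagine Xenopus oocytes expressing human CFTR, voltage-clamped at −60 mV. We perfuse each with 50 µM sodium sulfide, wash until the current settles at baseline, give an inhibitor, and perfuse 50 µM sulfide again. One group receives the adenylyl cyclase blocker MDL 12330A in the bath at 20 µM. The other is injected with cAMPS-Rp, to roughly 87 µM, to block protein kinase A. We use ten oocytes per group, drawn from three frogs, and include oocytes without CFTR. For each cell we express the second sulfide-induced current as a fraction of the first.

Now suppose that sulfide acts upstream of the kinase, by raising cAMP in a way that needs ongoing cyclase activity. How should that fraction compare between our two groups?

Let's draw the chain: adenylyl cyclase makes cAMP, cAMP activates protein kinase A, and the kinase opens CFTR. We are supposing that sulfide raises cAMP, either by stimulating the cyclase or by slowing the breakdown of what it continually makes. MDL 12330A cuts off the supply in both cases. With cAMPS-Rp, cAMP can still rise, but the kinase cannot respond properly. Both inhibitors therefore sit between the stimulus and the current.

Now we should ask whether the first exposure might itself shrink the second response. It could, since a return to baseline doesn't prove that sensitivity has recovered, and oocytes without CFTR can't tell us. But both groups get the same first exposure, so desensitisation should scale both fractions similarly. It would have to remove nearly the whole second response to hide a real difference between them, and we have no particular reason to expect that after washout. It matters more for deciding how much of the fall each drug caused, for which we would want vehicle-treated and sham-injected oocytes given the same two pulses.

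We might also worry that cAMPS-Rp is competitive and could be overcome by rising cAMP. At roughly 87 µM, though, it should be in large excess over oocyte cAMP, which is roughly in the low micromolar range. Some residual current is possible with either drug, but wholesale escape is unlikely.

So we expect the fraction to be low in both groups and broadly similar, approaching zero if each block is complete. A modest difference would reflect how well each inhibitor works, rather than its position in the pathway. Had sulfide activated the kinase without needing the cyclase, we would instead expect the response to survive MDL 12330A.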